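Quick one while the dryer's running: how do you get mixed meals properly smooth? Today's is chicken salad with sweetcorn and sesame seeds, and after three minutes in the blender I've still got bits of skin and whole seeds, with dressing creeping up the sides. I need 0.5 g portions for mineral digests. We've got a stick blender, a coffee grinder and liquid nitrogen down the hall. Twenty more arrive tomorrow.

Use the liquid nitrogen and grind it frozen. Skins and seeds turn brittle and the dressing goes solid, so everything shatters together.

1. Weigh the whole meal and blend it as now, scraping the dressing back in.
2. Stir well and take 50 to 100 g in scoops from several places. Drop pea-sized pieces into nitrogen and wait until the vigorous boiling stops.
3. Drain and let all the liquid nitrogen evaporate before grinding, because it builds pressure under a lid. Wear a face shield and cryogenic gloves, and work with good ventilation.
4. Grind 15 to 20 g at a time in the coffee grinder, in 5 to 10 second bursts. Refreeze if it smears, and watch for cracks in the plastic.
5. Pool and mix the powder while cold. Rub a spare pinch between gloved fingers and regrind if you feel seeds. Don't sieve them out, as sesame is rich in minerals.
6. Weigh portions promptly with a chilled plastic spatula, keeping the rest covered against frost.

Steel blades can add iron, chromium and nickel, so use titanium or ceramic if those are needed at trace levels. Digest today's meal in triplicate. Agreement within about 5% suggests it's uniform enough.

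If the grinder struggles, use the stick blender in a tall beaker with an equal, weighed amount of warm deionised water, then freeze-dry and grind, chilling it again if it turns oily. Record the weights to convert back to fresh mass, and check your vessel limit, since 0.5 g of dry, fatty food reacts much more strongly than wet.

For tomorrow's twenty, book the nitrogen today. Blend the meals as they arrive and freeze the subsamples as thin sheets in labelled bags, ready to snap into the nitrogen. Between meals, clean the grinder cup with detergent, then deionised water, and dry it fully.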